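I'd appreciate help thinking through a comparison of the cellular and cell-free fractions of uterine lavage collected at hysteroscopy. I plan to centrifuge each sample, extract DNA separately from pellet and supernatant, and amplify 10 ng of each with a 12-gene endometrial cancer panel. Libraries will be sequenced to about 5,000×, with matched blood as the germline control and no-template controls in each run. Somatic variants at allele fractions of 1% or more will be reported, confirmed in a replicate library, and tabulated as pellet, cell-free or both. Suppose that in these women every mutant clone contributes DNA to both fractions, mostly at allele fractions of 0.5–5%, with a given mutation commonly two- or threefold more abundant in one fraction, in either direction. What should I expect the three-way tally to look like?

Ten nanograms of DNA contains about 3,000 haploid genomes, so a variant at 1% starts as roughly 30 molecules, fewer after library losses. Sampling alone moves that figure by around 20% or more, even at 5,000×. Your pipeline then turns this continuous measurement into a yes or no, separately for each fraction.

That would matter little if the mutations were all well above 1%, but your cutoff lies inside their range. A mutation at 1.8% in the pellet and 0.7% in the supernatant is scored as pellet only. With a twofold imbalance, any mutation whose higher value lies between 1% and 2% will look exclusive, and with a threefold imbalance that window extends to 3%. One at 0.5% and 0.9% disappears altogether.

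You should therefore expect substantial pellet-only and cell-free-only groups, even though every mutation is really shared. As a rough estimate, if allele fractions are spread evenly on a log scale, around half of the reported mutations could appear exclusive, split about equally if neither fraction is favoured. The "both" group will mainly contain the larger clones.

Replicate libraries won't correct this, because a true 0.7% will usually fall below the cutoff again. Requiring both replicates to pass also removes more borderline calls. The blood and no-template controls address other errors.

Keep 1% for discovery, then examine each confirmed variant in the paired fraction and test its read count against the background error at that position. A variant at 0.5% should give about 25 reads, often enough to recognise, with molecular barcodes or droplet digital PCR for doubtful sites. Plot the paired allele fractions, and distinguish "detected below 1%" from "not detected", giving the detection limit. Most of the apparently exclusive mutations should then move into the shared group.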